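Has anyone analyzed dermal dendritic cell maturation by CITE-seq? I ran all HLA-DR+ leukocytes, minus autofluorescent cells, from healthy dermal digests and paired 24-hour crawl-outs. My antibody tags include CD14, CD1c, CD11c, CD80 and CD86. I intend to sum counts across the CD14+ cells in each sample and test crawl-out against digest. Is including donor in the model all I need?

Keep donor in the model, but change which cells you sum. Use the antibody tags to select CD14+CD1c+ cells in both preparations, retaining CD1c-dim ones, and then aggregate.

The digest's CD14+CD1c− cells are macrophages that ordinarily stay put, while the CD1c+ dendritic cells crawl out. Summing them together makes subset differences read as maturation, however many donors you add. Keep those macrophages as a separate reference.

Experience differs across labs, so check that they are rare in your crawl-outs and, next time, recoverable from the remaining dermis.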